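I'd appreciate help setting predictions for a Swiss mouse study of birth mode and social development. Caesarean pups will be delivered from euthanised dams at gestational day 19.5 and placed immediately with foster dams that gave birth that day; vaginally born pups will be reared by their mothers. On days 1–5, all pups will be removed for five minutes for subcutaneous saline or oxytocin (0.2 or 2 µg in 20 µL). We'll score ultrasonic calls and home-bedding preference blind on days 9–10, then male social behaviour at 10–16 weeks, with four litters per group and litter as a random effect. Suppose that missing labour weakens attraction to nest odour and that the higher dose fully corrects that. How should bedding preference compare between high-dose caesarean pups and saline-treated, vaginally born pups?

Home-bedding preference depends largely on pups learning the odour of the dam and nest that rear them. Only your caesarean pups are fostered, but to shift this comparison, fostering would have to impair that learning persistently. Newly delivered Swiss dams generally accept newborns readily, and these pups will have had nine or ten days with their foster mother's odour, just as controls have with their own mother's. Any fostering effect should be small, and both groups share the handling and injections.

If the higher dose fully corrects the deficit, high-dose caesarean pups should prefer their home bedding about as strongly as saline-treated, vaginally born pups, within litter-to-litter variation.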